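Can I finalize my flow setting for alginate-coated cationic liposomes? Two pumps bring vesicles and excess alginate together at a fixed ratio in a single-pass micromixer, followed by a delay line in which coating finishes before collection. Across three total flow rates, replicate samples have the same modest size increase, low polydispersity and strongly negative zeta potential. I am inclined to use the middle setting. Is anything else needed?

Yes, you can finalize it, and the middle setting is a sensible choice.

Matching results deserve suspicion when liposomes are dripped into a vessel of oppositely charged polymer. Coated particles accumulate there while bare ones keep arriving, and the two probably bind because they carry opposite charges. Several slow feeds can then look identical simply because they are equally aggregated. In that arrangement, you would test a rapid injection before deciding that speed was unimportant.

Your vesicles pass through the mixer once and finish coating before they reach the collection vial. Each portion meets its own supply of alginate and moves on, so fresh liposomes never enter a pool of previously coated ones. A quick injection into a beaker would tell you nothing useful about your pump setting. The small growth and narrow distribution also fit ordinary coating.

You can finish in the normal way.

1. Fix the middle total flow rate, provided the pumps run steadily and the pressure is within the mixer's rating.
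2. Write down the flow ratio, lipid and alginate concentrations, buffer, temperature and tubing dimensions. Keep the present residence time, which is the delay line volume divided by total flow.
3. Prime the lines and send the initial output to waste until both streams are stable.
4. Measure size and polydispersity for each production run against the uncoated stock, and confirm adsorption from the negative zeta potential.
5. Examine a representative sample by electron microscopy as part of routine characterization.
6. Set acceptance limits from the variation among your replicates.

In your methods, state that size was insensitive to total flow within the range examined on this device. Recheck if you change the mixer, the formulation or the delay line, since those affect mixing and the time available for coating.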